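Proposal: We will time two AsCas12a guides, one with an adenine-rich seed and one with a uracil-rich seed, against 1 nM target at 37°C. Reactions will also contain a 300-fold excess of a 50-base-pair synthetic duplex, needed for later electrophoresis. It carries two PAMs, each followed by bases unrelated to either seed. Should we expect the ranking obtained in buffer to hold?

Review: Adding an abundant component while the enzyme stays fixed raises the question of competition. In peptide database searches, similarly, wrong sequences can capture spectra that belong to the right ones. Competition needs a rival that engages the shared resource, and for Cas12a this means a PAM with an adjoining seed match. Random DNA supplies such sites, and generally delays uracil-rich seeds much more than purine-rich, low-GC ones despite equal site counts.

This duplex supplies none, and PAMs alone cause no appreciable delay at this excess. Expect half-times close to those in buffer, so any clear ranking should hold. I recommend proceeding as written.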